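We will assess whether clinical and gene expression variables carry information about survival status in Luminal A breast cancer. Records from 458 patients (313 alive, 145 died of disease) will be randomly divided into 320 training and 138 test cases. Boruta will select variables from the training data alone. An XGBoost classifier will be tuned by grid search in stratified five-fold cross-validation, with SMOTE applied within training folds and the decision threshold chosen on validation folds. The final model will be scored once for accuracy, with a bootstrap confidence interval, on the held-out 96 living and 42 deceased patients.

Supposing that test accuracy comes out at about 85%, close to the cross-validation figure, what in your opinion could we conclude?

An accuracy of 85% on untouched test cases, matching cross-validation, suggests that the variables carry real information about survival status. The class imbalance could undo that reading if simply favouring survivors achieved a similar score. However, calling everyone alive gives only 96/138, or 70%, well below the rough 95% interval of 79–91%. Moreover, 85% means about 21 errors. Even if every error were a missed death, the model would still identify half of the 42 deaths while classifying every survivor correctly, giving a balanced accuracy of 75%. Imbalance therefore cannot explain the result, and the conclusion holds that these variables jointly predict survival status in this cohort.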